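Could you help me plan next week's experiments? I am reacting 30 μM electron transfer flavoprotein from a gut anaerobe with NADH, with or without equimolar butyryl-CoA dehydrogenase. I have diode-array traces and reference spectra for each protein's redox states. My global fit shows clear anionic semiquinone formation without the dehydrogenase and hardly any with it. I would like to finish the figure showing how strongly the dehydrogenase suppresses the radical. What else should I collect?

First establish whether it suppresses anything. Binding can weaken semiquinone absorbance while raising its yield, which your separate references would miss.

Begin by titrating the flavoprotein anaerobically with dithionite to its 377 nm maximum. Add dehydrogenase without more reductant and compare against the summed individual spectra, correcting for dilution. Exclude dehydrogenase reduction, and check for radical loss by electron paramagnetic resonance (EPR).

Next, freeze matched endpoints with and without dehydrogenase, plus resting protein. Compare their EPR double integrals with spin standards under identical, nonsaturating conditions. Build your figure from those counts.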